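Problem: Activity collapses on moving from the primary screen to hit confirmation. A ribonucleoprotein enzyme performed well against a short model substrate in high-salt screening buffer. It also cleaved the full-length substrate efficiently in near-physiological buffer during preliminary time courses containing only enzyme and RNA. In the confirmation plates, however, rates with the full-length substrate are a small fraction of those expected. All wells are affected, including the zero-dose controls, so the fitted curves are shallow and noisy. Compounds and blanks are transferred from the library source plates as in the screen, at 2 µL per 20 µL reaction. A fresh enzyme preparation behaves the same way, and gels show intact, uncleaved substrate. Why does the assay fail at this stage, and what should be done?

The likeliest cause is DMSO. Assuming the library and blanks are in neat DMSO, transferring 2 µL into a 20 µL reaction puts 10% in every well, including the zero-dose controls, whereas the successful time courses contained none. Solvent tolerance depends on the enzyme, substrate and buffer together. A short substrate in high salt may tolerate DMSO that nearly stops cleavage of a full-length substrate in near-physiological buffer, possibly because RNA folding and binding are less stable with fewer ions.

To check, repeat the preliminary time course with 0, 0.5, 1, 2, 5 and 10% fresh DMSO. Include one reaction with 2 µL of source-plate blank, and run the solvent-free reaction in both a tube and the assay plate. Activity that falls with increasing DMSO and matches the failed controls at 10% confirms the explanation.

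Then choose a solvent level that retains about 90% of activity, probably 1% or less, and match it in every well. Transferring 100 to 200 nL gives 0.5 to 1%, but needs proportionally stronger stocks to preserve the doses. A 10 mM stock still gives 100 µM at 1%. Without nanolitre dispensing, make the dilution series in DMSO, dilute each point tenfold into buffer just before use, and transfer 2 µL, watching for precipitation. If the stocks are too dilute, reorder the hits as solids and make stronger stocks or dissolve them in PEG 200. Bacterial RNase P can work in 10% PEG 200, but your enzyme may differ, so repeat the titration with PEG and confirm compound solubility. Extra magnesium may restore solvent tolerance as a fallback, although it makes the assay less physiological.

If fresh DMSO is harmless but the source-plate blank inhibits, suspect contaminated solvent and replace the blanks and stocks. If the solvent-free reaction fails only in the plate, adsorption or temperature is more likely, so use prewarmed low-binding plates with about 0.01% nonionic detergent.

Before repeating confirmation, check that vehicle controls approach the solvent-free rate and remain linear over the measurement period. Retest all the hits, since the existing curves cannot support ranking or rejecting them.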